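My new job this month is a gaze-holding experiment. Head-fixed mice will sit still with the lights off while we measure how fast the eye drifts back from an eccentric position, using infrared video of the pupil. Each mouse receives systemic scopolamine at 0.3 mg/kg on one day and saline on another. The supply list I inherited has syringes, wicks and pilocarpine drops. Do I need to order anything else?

A trackable pupil depends on two opposing muscles, a muscarinic sphincter and an adrenergic dilator. Scopolamine blocks pilocarpine's route to the first, so I should also quiet the second. I will order brimonidine 0.2%/timolol 0.5%, whose brimonidine curbs noradrenaline release, and use it alongside pilocarpine on the recorded eye. Saline days get both as well, so that a drop effect cannot pass for altered gaze holding. The benefit is reported rather than quantified, so I will first confirm in darkness that treated mice stay trackable and alert.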